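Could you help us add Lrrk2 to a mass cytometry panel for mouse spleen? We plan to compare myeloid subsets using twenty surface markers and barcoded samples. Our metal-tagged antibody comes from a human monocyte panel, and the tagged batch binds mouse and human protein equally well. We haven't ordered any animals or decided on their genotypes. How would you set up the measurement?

Most people would worry about species cross-reactivity, but your tagged antibody's equal binding disposes of that.

What concerns me is that its sensitivity was judged on a different population from the one you'll measure. A setting that suffices for the most responsive material can leave less responsive material uncounted. Proteasome researchers meet this when an inhibitor dose calibrated on a sensitive subtype only partly blocks another, so the activity they attribute to the drug's target comes out too low.

Human monocytes are your favourable calibrator. Cultured mouse macrophages carry only about a fifth as much LRRK2 as human ones, which probably explains why wild-type cells can be indistinguishable from knockouts by fluorescence cytometry. I suspect the same on your instrument, where you might label expressing subsets negative, but that needs testing.

Don't build the study on wild types and expect a new clone to rescue it, because there may simply be too little protein. Order knockouts together with BAC transgenics that overexpress unmutated mouse Lrrk2 from its native promoter (JAX 012466) and reach approximately human levels. Pilot both with nontransgenic littermates, titrating on CD11b-positive spleen cells. If neither expressing group separates from knockouts, troubleshoot the stain. If littermates separate clearly, wild types will serve. If only transgenics do, make them your measurement group, keep knockouts in every batch, and describe the data as overexpression.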